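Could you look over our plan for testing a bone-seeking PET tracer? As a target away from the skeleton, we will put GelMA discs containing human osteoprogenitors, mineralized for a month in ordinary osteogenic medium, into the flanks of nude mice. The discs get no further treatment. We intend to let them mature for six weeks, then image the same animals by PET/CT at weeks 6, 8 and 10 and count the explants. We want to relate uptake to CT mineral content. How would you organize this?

I would drop the six-week wait, because your target may be gone by the end of it. With no osteoinductive factor, mineral in gels like these can be detectable during weeks 1 to 3 and resorbed after about week 5. Low uptake would then look like a poor tracer when there was simply nothing to bind.

First, choose between two designs. If closely spaced sessions will answer your question, keep the discs as they are, image at weeks 1, 2 and 3, and count the explants by week 3. If you need the same target through week 10, add BMP-2 at implantation. That is justified even if you have no interest in making bone. Should your dates come from a published model, check whether it used BMP-2, since only an arm without it would describe your present discs.

Second, prepare discs you can locate early. Include supersaturated calcium and phosphate in the first three days of induction, and check each disc by CT before it goes in. This establishes visibility and a baseline, but says nothing about how long the mineral will stay.

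Third, run a small CT-only pilot before ordering tracer. The resorption timing is not well established, and your donor, gel and mineral load could change it. Scan weekly through week 5 with a hydroxyapatite phantom and an unchanging threshold.

Fourth, work out each disc's content as mineralized volume multiplied by mean mineral density, and express it as a fraction of its baseline. Put the last tracer session before that fraction declines substantially.

Finally, compare uptake with content measured on the same day, and confirm mineral histologically in the explants. If you intend to claim binding to mineral made by human cells, verify its source. The supersaturated medium can precipitate mineral chemically, and with BMP-2 the mouse's cells may deposit some too.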